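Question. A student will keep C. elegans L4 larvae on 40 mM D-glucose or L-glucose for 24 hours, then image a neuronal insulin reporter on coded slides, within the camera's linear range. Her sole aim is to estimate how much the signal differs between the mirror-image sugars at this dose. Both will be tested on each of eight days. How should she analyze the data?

Model answer. Observer bias is the usual concern, but the slides are coded.

The design lacks an untreated group, and a reference condition with effects of its own can conceal a treatment's action. In narcoleptic mice, for example, brainstem cannulation and vehicle infusion can nearly abolish cataplexy-like arrests, possibly through stress, leaving little for a drug to suppress. L-glucose likewise lowers this reporter, so similar signals would not establish an osmotic cause. That claim would require water and equimolar sorbitol.

However, concealment matters only if the shared response is part of what is being estimated. She wants just the difference between the sugars at 40 mM, and that remains the right quantity however active L-glucose is.

She needs no further groups. She should calculate the difference between the two means for each day, and report the average of the eight differences with a paired 95% confidence interval.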